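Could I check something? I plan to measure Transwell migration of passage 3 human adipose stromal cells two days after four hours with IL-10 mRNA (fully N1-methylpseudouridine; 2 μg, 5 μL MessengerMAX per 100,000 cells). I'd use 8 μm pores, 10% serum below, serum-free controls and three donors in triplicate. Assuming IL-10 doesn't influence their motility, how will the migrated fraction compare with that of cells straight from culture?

If IL-10 has no effect on motility, I'd expect about the same migrated fraction in both groups. The remaining difference is the transfection itself, so could that slow the cells? Lipid can stress them, and foreign RNA can trigger an interferon response that suppresses translation and growth. Your dose is on the generous side, too.

To change the result, though, that stress would have to be substantial and still present two days later. Full N1-methylpseudouridine substitution greatly reduces innate RNA sensing, the exposure lasts only four hours, and early-passage adipose stromal cells generally tolerate this reagent well. Cells killed early would mostly be lost at medium changes, and loading equal numbers of viable cells takes care of any modest lag in growth. The survivors have had two days to recover, and 10% serum is a strong attractant.

So the first expectation holds. Transfected and untreated cells should migrate in similar proportions, both well above the serum-free controls, with donors probably differing more than treatments do.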